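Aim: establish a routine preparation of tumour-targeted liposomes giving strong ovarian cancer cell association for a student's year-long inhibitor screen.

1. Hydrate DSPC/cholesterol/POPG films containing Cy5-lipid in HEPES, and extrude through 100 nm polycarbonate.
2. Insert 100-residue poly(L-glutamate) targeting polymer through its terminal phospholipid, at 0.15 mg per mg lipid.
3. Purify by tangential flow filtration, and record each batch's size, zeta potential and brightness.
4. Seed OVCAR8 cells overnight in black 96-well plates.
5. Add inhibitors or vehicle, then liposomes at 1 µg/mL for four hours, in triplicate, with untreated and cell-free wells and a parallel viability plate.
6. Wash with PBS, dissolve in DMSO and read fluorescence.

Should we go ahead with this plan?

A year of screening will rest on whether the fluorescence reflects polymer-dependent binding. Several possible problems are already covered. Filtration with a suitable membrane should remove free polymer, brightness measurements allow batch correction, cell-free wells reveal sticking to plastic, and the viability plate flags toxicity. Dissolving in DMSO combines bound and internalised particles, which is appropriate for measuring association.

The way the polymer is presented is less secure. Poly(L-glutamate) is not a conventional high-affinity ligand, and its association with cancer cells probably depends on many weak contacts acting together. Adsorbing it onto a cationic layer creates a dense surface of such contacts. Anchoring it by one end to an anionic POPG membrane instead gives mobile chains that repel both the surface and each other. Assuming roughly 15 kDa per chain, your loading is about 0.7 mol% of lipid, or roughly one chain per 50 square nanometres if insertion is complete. What would such a layer do to the binding that bare liposomes already have? The anchors are about 7 nm apart, and a charged 100-residue chain can readily span that gap. The cell would meet a hydrated, negative brush that keeps it away from the membrane, much like a polyethylene glycol coat. The graft could thus act as a shield and push association well below that of uncoated particles.

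Your size, charge and brightness records could all look consistent while this happened. At 1 µg/mL, the student might be left measuring inhibition of a faint residual signal that has little to do with targeting.

I would replace the insertion step with adsorption of poly(L-arginine) and then poly(L-glutamate) onto the same cores. The recipe alone cannot give the size of either effect, so first compare layered, grafted and bare particles on OVCAR8 at the planned dose and time, correcting for brightness. I expect the grafted ones to rank lowest, and would start the screen once the layered ones prove severalfold better than bare.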